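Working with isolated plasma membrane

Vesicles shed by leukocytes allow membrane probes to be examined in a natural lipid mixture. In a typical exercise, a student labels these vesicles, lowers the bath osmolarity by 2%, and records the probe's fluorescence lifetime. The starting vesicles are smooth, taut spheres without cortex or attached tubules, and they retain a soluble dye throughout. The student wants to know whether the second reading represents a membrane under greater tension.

It does. Doubt arises with intact leukocytes, whose folds can apparently supply area without a lasting rise in tension. For those cells, enlargement and its biological effects are insufficient evidence of stretching. Published findings vary, so test any intact cell preparation with paired tether measurements.

These vesicles begin taut and have no folds or tubules to spend. The standard interpretation therefore applies.

Calculate the area demand from A/A₀ = (V/V₀)^(2/3). A volume gain of up to 2% requires up to about 1.3% more area, which must come mainly from stretching. The tension increase is approximately this fractional strain multiplied by the membrane's stretching modulus.

Record each vesicle before and after dilution at a fixed temperature, and subtract any lifetime shift caused by an isotonic exchange. Continue to monitor the enclosed dye, since leakage releases tension. For a numerical calibration, measure tether force F and calculate T = F²/(8π²κ), using the bending rigidity κ of this membrane. Then plot lifetime against tension.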